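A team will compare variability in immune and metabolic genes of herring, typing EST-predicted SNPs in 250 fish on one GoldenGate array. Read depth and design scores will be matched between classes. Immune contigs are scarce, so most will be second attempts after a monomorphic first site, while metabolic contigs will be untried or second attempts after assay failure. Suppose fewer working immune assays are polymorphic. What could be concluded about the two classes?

Model answer. Unequal sequencing depth often biases SNP discovery, but here depth is matched.

The groups do differ in how their members fared under earlier testing. One is drawn mainly from sources with a refuted prediction, and the other from sources whose predictions have never received a verdict. Because predictions with common support tend to share errors, the first group starts at a disadvantage unrelated to the property being compared.

An immune contig's first monomorphic site probably reflects erroneous reads or a rare haplotype, which may also support its second site. A metabolic contig's failed assay probably reflects only an obstacle beneath an oligo. The comparison is therefore tilted towards low immune polymorphism, which could be mistaken for stronger constraint on immune genes.

No difference between the functional classes could safely be inferred. In EST-derived panels, a monomorphic outcome strongly predicts another on the same contig, while a failed assay leaves the contig about as promising as an untried one. As a provisional guide, half of working assays are polymorphic after monomorphism, against about three-quarters otherwise. History alone could thus produce a large gap.

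The team should compare classes only within the same history, reporting binomial confidence intervals. The cleanest comparison uses the first working assay from every contig, including those on the earlier array. If more immune contigs are needed, they should be recruited from untried or failed ones, using fresh oligo sites, and the retries after monomorphism should be reported separately.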